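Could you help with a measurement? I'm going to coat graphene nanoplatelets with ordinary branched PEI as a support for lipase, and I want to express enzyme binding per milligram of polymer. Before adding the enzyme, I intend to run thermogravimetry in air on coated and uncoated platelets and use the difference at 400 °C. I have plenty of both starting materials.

A thermogram adds together losses from coating and support. For quaternized PEI on oxidized multi-walled nanotubes in oxygen, loss below 400 °C greatly exceeds the blank plus nitrogen-derived polymer content, likely through some tube burning. This isn't established for your polymer, platelets or air, but don't presume they escape it. Before adding lipase, wash and dry the support. Obtain nitrogen mass percentages for it, uncoated platelets and your actual PEI. Estimate the polymer fraction as (N_support − N_platelets)/(N_PEI − N_platelets). Keep the thermogram as qualitative evidence, and normalize binding using that fraction.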